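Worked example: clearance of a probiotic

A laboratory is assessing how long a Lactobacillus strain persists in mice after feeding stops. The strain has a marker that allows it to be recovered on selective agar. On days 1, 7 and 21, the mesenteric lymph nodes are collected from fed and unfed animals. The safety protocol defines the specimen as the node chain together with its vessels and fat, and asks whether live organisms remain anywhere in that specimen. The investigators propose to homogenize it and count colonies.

Before accepting a plate count from a lymph node, consider what it is meant to establish. Bacteria arriving in lymph can lodge at the capsule or in attached vessels, and these may yield hundreds to a thousand colonies while the lymphoid tissue is nearly empty. A claim of entry therefore requires whole stained sections, scored by compartment, in addition to culture.

In this example, the vessels and fat belong to the specimen by definition. A survivor in any part of it counts as persistence, so no colony can be credited to the wrong place. Culture alone is the correct method, and it proceeds as follows.

1. Remove the specimen with sterile instruments before opening the intestine, so that gut contents cannot contaminate it.

2. Weigh it, homogenize it in cold sterile buffer, and record the final volume.

3. Prepare tenfold dilutions and spread measured volumes on selective MRS agar. When few survivors are expected, spread all the remaining undiluted homogenate over several plates.

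4. Incubate under conditions suited to the strain. Include the feeding stock to confirm that the medium supports growth, and specimens from unfed mice to reveal any resident bacteria that grow on it.

5. Count the colonies and confirm the identity of a representative selection.

6. Calculate colony-forming units per specimen as colonies × dilution factor × total volume ÷ volume plated. The nominal detection limit is the value that one colony would give.

7. Report each animal's result and the proportion of positive animals on each day. Record an absence of growth as below the detection limit.

Confirmed colonies show that the strain was still alive in the nodes or their attached tissue on that day, which is what the protocol asks.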